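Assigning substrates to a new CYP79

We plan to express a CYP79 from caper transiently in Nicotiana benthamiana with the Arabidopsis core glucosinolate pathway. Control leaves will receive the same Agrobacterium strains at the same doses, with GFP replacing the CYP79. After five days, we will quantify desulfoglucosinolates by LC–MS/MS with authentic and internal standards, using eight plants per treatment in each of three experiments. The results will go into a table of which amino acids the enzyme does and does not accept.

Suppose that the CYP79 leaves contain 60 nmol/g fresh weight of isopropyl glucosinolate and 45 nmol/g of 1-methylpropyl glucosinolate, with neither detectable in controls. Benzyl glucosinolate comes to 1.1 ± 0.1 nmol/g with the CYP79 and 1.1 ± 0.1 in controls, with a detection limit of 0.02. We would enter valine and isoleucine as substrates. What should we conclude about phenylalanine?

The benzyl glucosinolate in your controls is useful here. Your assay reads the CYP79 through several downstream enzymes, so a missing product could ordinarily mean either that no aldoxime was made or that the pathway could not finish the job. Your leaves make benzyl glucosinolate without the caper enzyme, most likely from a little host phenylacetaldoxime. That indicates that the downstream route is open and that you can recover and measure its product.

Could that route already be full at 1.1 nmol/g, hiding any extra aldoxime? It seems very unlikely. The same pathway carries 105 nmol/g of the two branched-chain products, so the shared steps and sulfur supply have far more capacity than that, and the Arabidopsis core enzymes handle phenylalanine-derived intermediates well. But that heavy traffic raises another question. Is the background measured in GFP leaves still there when a highly active CYP79 is present?

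Your controls cannot tell you, because they have no comparable flow through the pathway. Competition for reductase or for the downstream enzymes could suppress the host's small contribution. If the background persists, the caper enzyme makes essentially no benzyl product. If it is lost, the enzyme makes all 1.1 nmol/g, which is 55 times your detection limit. Both fit your measurements, and although the product is minor either way, they give opposite entries in a table of what the enzyme accepts.

I would record phenylalanine as unresolved and show the two benzyl values without subtraction, while entering valine and isoleucine as substrates. To settle it, give phenylalanine alone to microsomes containing the caper enzyme and look for phenylacetaldoxime, using GFP microsomes as the blank and a separate valine reaction to show that the preparation is active.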